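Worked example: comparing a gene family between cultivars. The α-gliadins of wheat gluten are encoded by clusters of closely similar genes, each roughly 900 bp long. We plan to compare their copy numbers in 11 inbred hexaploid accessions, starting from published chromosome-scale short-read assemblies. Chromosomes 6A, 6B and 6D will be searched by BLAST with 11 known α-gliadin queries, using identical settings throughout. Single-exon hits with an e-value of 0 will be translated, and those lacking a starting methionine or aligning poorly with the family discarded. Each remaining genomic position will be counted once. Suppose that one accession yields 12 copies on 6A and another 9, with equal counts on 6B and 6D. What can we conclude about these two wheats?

I first ask what is being counted: positions in an assembly that survive a filter. To treat those as copies in the plant, I need both assemblies to have recovered the cluster almost completely.

Could two alleles have been assembled as separate genes? These accessions are inbred, so little heterozygosity remains, and three extra copies from that source seem unlikely.

Losing copies is much easier. The genes are about 900 bp long, longer than a short read, contain repetitive glutamine-coding stretches, and sit in duplicated blocks among transposons. Recent duplicates may have too few distinguishing bases to be separated. They can collapse into one copy, be broken by gaps, or end up on unplaced scaffolds that a search of 6A, 6B and 6D never sees. Chromosome-scale scaffolding orders the pieces without restoring missing ones. The filter then compounds this, since a real gene interrupted by a gap may lose its start codon or miss the e-value cutoff.

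How large would the error need to be? Losing just three of twelve copies in one assembly would explain everything, and a single collapsed block could do that. I find that entirely plausible for this family. Identical BLAST settings cannot equalise assembly quality, and matching counts on 6B and 6D reassure me only slightly, because each cluster has its own duplications and gaps. Real copy number variation is also plausible, so I can't dismiss the difference either.

I can conclude only that the assemblies contain 12 and 9 qualifying sequences on 6A. Whether the wheats differ needs a test. I would inspect gaps, partial hits and unplaced scaffolds, then compare raw read depth over the 6A copies with single-copy regions. If twelve copies are represented by nine, average depth should be roughly a third too high. Droplet digital PCR specific to the A-genome copies, or accurate long reads across the cluster, would provide independent confirmation.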